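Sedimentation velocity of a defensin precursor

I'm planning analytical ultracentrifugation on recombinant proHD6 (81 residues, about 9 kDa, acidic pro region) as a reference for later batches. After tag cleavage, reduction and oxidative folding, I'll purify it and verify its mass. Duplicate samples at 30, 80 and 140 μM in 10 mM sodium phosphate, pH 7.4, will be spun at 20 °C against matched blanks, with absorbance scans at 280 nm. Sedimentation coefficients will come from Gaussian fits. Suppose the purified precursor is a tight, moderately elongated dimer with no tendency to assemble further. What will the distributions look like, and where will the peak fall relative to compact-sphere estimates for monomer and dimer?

I'll start with the reference values. With a partial specific volume near 0.72 mL/g, an anhydrous 9 kDa sphere sediments at roughly 1.6 S and its dimer at 2.6 S. Hydration and moderate elongation should give a frictional ratio around 1.4 to 1.6, slowing the real dimer to roughly 1.6 to 1.85 S.

Could phosphate change its shape or association? The acidic pro region offers little attraction for phosphate, and a tight dimer should survive modest changes in screening. Mimicking dissociation would take roughly a one-third drop in s, far more than I'd expect from slight swelling.

I also wonder about charge drag in such dilute buffer. Assuming five to ten net charges per chain, 140 μM peptide contributes about 1 mM of charge against an ionic strength near 23 mM. That could slow the most concentrated sample by several percent, perhaps ten, without changing the interpretation.

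So I expect one roughly symmetric, diffusion-broadened peak around 1.6 to 1.9 S at all three concentrations, with no faster species and at most a slight downward drift as concentration rises. It should fall well below the compact dimer estimate, at or somewhat above the anhydrous monomer estimate. That closeness to the monomer value reflects friction, since a real, hydrated monomer would run at about 1.35 S or less. It should make a sound reference for later batches in the same buffer.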